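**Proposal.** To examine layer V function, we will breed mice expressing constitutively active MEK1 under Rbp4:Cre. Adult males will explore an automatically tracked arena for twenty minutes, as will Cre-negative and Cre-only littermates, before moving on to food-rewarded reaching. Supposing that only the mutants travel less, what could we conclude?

**Comment.** Many reviewers would ask about effects of Cre itself, but your Cre-only group covers that.

My concern is that the anatomical claim hangs on one selection rule. When a rule admits outsiders, their properties are assigned to the intended group. Lake surveys that identify photosynthetic algae by sequence classification, for example, probably count chloroplast-free relatives too. Here the outsiders are liver cells, which neither control accounts for, so you risk overstating the cortical contribution.

Rbp4:Cre recombines in liver, and these mutants' livers are enlarged. Liver disease can reduce locomotion, though that explanation is untested here. Conclude only that spontaneous activity is lower, possibly for systemic reasons. Add rotarod testing, and use local cortical delivery of the construct before implicating layer V. For the reaching phase, avoid even mild chronic restriction, which can kill these mice, and specify a 2-4 hour fast before one daily 5-minute session.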